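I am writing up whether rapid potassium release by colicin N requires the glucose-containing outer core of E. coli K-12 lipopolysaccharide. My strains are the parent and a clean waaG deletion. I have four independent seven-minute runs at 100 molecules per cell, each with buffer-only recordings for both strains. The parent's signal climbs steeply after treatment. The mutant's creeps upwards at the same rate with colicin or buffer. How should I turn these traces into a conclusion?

A hasty reading would count the mutant's upward creep as a weak colicin response. It also occurs with buffer, so it is background drift.

Residual receptor is a real concern when a deletion only interrupts precursor supply, as in ΔgalU, or when a control has been judged by growth alone. Your strain lacks WaaG, the transferase that attaches the first glucose, and you have tested it by efflux at your working dose and duration. That concern does not apply, and the standard analysis will do.

1. Set every trace to zero at the moment of addition.
2. Subtract the buffer-only trace for the same strain and run.
3. Fit initial slopes, and divide the mutant's by the parent's.
4. Report the four ratios with their mean and spread.

If the ratios are indistinguishable from zero, as your description suggests, conclude that rapid release requires the glucose-containing outer core at this dose. Keep the claim to efflux over seven minutes, because treated ΔwaaG cultures can still stall for a few hours before recovering.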